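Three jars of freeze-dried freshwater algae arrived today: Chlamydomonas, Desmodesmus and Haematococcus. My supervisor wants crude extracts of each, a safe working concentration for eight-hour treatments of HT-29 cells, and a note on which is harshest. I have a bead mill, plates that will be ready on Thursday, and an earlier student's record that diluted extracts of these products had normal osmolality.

My first instinct is to mill and dilute until the cells survive. But freshwater algae also grow in nutrient salts, and drying leaves medium behind. I could end up ranking leftovers and dosing tens or hundreds of times too low.

Does the osmolality record clear them? It does not, because even 0.01% sodium chloride contributes only about 3 mOsm/L. Something could do harm at that level without noticeably shifting the reading. Whether salts are really responsible is unsettled.

The essential job, then, is washing all three before milling. Each gets two gentle washes at 10% w/v in isotonic medium, with the slowest spin that pellets it. Afterwards I will restore the original volume, mill cold, confirm breakage and spin off coarse debris lightly.

On Thursday I will compare washed and unwashed preparations from 1% down to 0.0001%, then narrow the steps. I will keep the washes to see whether they harm cells at matching doses and whether much protein or pigment escaped. My ranking will use the washed limits, and my working doses will be half those, with viability confirmed.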